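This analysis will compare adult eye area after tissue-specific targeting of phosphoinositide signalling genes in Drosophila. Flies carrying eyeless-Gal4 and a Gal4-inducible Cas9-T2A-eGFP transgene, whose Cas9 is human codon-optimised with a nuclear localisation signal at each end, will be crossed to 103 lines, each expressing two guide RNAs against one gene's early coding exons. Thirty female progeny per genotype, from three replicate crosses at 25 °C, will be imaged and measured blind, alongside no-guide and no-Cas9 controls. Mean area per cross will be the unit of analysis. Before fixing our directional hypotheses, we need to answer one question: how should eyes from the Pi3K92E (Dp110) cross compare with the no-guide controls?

Pi3K92E encodes the catalytic subunit of the fly's only class I PI3K. It produces PIP3 downstream of the insulin receptor, activating Akt and promoting growth. Eye cells lacking it are smaller and contribute fewer descendants to the tissue, although they can still differentiate. Because eyeless-Gal4 is active early in the eye primordium, editing should occur while much of the disc's growth still lies ahead, and two guides against early coding exons should disrupt both alleles in many cells.

The tissue will be mosaic, and cells retaining a functional allele will outgrow their mutant neighbours. This should soften the phenotype and add variation between flies, but it would erase the difference only if editing were poor, which there is no particular reason to expect with two guides and sustained expression of nuclear Cas9. Cas9 expression can itself reduce growth, but the no-guide controls carry the same driver and transgene, so that effect is shared. The no-Cas9 controls will show whether the guide line's background affects eye size.

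We will compare the three Pi3K92E cross means with the no-guide cross means and report the percentage difference with its confidence interval, allowing for multiple comparisons across the 103 lines. The size of the effect depends on editing efficiency, so we will specify only its direction. Since this gene is an established growth regulator, it also serves as a positive control, and an unchanged eye would prompt a check of editing at the locus.

Our directional hypothesis is that eyes from the Pi3K92E cross will be smaller than those of the no-guide controls, with smaller and probably fewer ommatidia in a largely normal arrangement.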